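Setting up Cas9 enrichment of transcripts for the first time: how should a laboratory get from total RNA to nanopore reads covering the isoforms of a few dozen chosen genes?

For isoforms of a few dozen genes, I would use hybridization capture of full-length cDNA. Cas9 also needs double-stranded cDNA, but cutting splits transcripts and misses isoforms lacking the guide site, and a small panel may yield little.

1. Start with DNase-treated RNA, ideally with a RIN of 8 or above.
2. Reverse transcribe about 200 ng with oligo(dT) priming and template switching.
3. Amplify for 12 to 14 cycles with a long-range polymerase, barcoding if pooling.
4. Hybridize about 500 ng overnight to biotinylated probes tiling all annotated exons, with Cot-1 DNA and primer blockers. TEQUILA-seq offers an inexpensive way to make probes.
5. Capture, wash and minimally reamplify, then confirm enrichment by qPCR.
6. Make a standard ligation library from 100 to 200 fmol, washing with Short Fragment Buffer.
7. Aim initially for a million reads per sample, align with minimap2 and call isoforms with IsoQuant or Bambu.

Leave very abundant genes off the panel, as they will dominate. RT-PCR is cheaper if the terminal exons are known.

If Cas9 is required, pilot a few genes with guides in shared exons near one end. Phosphatase alone leaves cDNA's many 3′ hydroxyls, which apparently still ligate and fill pores with adapter. First block 2 µg of cDNA with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer for two hours at 37 °C. Heat-inactivate, purify, dephosphorylate and cut. Cas9 stays bound and shields one cut end, so digest it with a thermolabile protease and heat-inactivate before tailing and ligating.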